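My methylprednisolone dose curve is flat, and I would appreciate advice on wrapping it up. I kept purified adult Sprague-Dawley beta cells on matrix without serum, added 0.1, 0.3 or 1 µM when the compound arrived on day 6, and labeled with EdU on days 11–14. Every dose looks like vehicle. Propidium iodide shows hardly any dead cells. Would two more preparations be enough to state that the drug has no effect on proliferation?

More preparations on that schedule would not support the claim, and neither would longer labeling. By day 6, these cells can have stopped responding to glucocorticoids. Excluding propidium iodide shows only that they are alive. For now, write: "No increase when started on day 6; inconclusive because cells may have lost responsiveness."

Use the next preparations to test the start day directly. Divide each one, treating half on days 1–9 and half on days 6–14, with vehicle wells of matching age. Renew medium and drug every three days. Give 10 µM EdU on days 6–9 and 11–14, respectively, so that exposure and labeling are equal in length.

If only the early half responds, the delay explains your curve. If both stay flat, verify your dilutions, the 10 mM glucose in the medium and the EdU detection.

To look for actual expansion, treat extra wells continuously from day 1 to day 14 and compare whole-well live counts with vehicle and day 1 counts. Cells started early keep entering the cycle over that span.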